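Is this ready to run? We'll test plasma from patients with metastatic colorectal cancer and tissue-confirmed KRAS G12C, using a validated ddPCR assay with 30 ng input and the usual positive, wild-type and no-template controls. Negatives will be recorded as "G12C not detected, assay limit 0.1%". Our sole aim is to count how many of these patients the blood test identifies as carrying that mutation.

With a single-target test, I check how far the negatives will be stretched. One marker can be undetectable while its source is abundant, so trouble begins when its limit is applied to the whole. Driver-negative plasma can show substantial tumor signal elsewhere in the genome, and translating your negatives into "tumor fraction below 0.2%" could badly understate burden. Estimating that would call for something like ichorCNA, read against a floor measured in your own lab.

Your aim involves no such translation. You are counting how often this test finds this mutation, so a patient with plenty of tumor DNA and no G12C signal is correctly counted as someone it fails to identify. Sequencing would not alter that count. Go ahead with 30 ng and the controls listed, keep your wording for negatives, and report the proportion detected with its confidence interval.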